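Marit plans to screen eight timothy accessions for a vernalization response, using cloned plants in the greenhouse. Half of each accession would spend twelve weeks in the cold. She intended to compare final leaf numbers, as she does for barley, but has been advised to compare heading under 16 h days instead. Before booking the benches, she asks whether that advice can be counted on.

Yes. Heading reveals responses that leaf counts miss, since most greenhouse timothy clones finish with about the same leaf number even when cold nearly halves their time to heading or is essential for it. The day length is right too: 16 h separates accessions better than 12 h, which prevents flowering, or 20 h, which can conceal a need for cold. Heading can vary sharply between runs, so Marit should book two. In each, she should grow chilled and unchilled plants together, classify by how soon and how completely they head, and state the photoperiod.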